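Two different things can give the same reading, and the familiar one tends to get the credit.

A six-subunit protein can leave a sizing column where four subunits would, because shape and dissociation affect its passage as well as mass. If a published structure shows four, the column seems to confirm it.

Likewise, after DNA damage, some cells make a small protein identical to the tail of focal adhesion kinase. On an antibody blot it passes for a breakdown fragment, since neither its size nor that antibody reveals its origin.

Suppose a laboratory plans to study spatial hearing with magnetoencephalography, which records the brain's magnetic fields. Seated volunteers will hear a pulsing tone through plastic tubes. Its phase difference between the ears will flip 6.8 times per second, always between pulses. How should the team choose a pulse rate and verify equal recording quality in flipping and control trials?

The customary check, the response at the pulse rate, is also recognised by one number, so anything sharing that frequency gets counted in. Regular flips evoke harmonics, at multiples of their own rate, and one must coincide with the pulsing. Like the false fragment, it sits just where something else is expected, and could make equally good recordings look unequal.

In EEG, this probably explains why flipping enlarges a 40 Hz response, although isolated flips can suppress it. Near 80 Hz the harmonics have faded, making the check safer. Magnetic recordings may differ, so pilot 81.6 Hz, confirm a measurable response, and inspect 74.8 and 88.4 Hz. If flipping produces peaks there, compare quality using the noise between harmonics.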